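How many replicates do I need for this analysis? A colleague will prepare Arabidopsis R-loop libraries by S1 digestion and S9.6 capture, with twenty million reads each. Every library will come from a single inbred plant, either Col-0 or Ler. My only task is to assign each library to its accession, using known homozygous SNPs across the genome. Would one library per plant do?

When an enzyme shapes which fragments are recovered, its bias recurs in every replicate, so first ask whether that bias touches your answer. S1 can shift R-loop boundaries and weaken peaks, possibly by attacking hybrids. Anyone mapping edges should use mung bean nuclease, at 5 U per 100 µl overnight at 37 °C, because it cuts junctions and largely preserves hybrids.

You, however, are reading the bases within the fragments. Moving an end or losing a peak cannot turn a Col-0 allele into a Ler allele, and even background reads carry the plant's genotype.

One library per plant is enough. Take the S1 libraries as they come, count alleles at covered SNPs and assign the accessions as usual.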